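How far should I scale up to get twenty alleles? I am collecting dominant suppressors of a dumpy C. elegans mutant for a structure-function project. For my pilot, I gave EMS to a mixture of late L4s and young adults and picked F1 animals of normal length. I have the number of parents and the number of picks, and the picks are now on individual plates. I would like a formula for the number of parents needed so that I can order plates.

Most people would divide picks by parents and scale that rate up to twenty. With your protocol, this could leave you far short. EMS damage becomes a permanent mutation after a variable number of divisions. In old parents, too few germline divisions remain, so fixation can occur within the F1 embryo. You get a long worm, presumably mosaic, whose offspring are all dumpy. From adult parents, that may describe most of your picks.

Repeat the pilot with L2 parents and base the order on inherited alleles.

1. Let bleached eggs hatch overnight without bacteria, then feed them, so that no older worms slip in.
2. Mutagenize about 16–24 hours later at 20°C. Length is an awkward guide in a dumpy strain, and growth may be slow, so watch a spare plate for the pause in pumping and movement at the first molt. L2 follows it. L1 through L3 will do, but a pale vulval crescent means you have reached L4.
3. Distribute a counted number of parents across many plates, and inspect them repeatedly while the brood develops. Single several long worms per positive plate, as some will be sterile.
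4. Score all their broods. Heterozygotes give about three-quarters long progeny, occasional homozygotes give only long progeny, and probable mosaics give none.
5. Calculate transmitting picks divided by fertile picks. A low value calls for earlier treatment.
6. Count at most one confirmed line per original plate, and divide by parents treated to get the yield, Y. You need roughly 20/Y parents at the same plating density, plus a margin for sampling error.

Do not let jackpots put you off, since a mutation usually appears in only a few siblings. The case against L4 is weaker than the case against adults, and you can check it by calculating Y for each stage separately.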